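A band climbs a gel and sits there for hours. It represents a protein spool, defective on one face, that a scarce supply of the enzyme ACF has slid to the middle of some DNA. You would call that the destination. But the reaction is probably just slow to equilibrate, and over days the spool travels onward.

Now picture a cloudy tube of bacteria with an impaired wall-cutting enzyme. Watch for as long as the healthy enzyme needs, and you see nothing. Stay a few hours, and it may clear. Twice, we have confused the end of our patience with the end of the reaction.

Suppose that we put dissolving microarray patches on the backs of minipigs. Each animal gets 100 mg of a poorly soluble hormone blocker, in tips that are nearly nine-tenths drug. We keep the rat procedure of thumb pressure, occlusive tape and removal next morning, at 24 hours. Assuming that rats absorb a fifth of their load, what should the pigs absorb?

You might knock off a little for tougher skin and say 15 mg. But who set the clock? The rat did, like our healthy enzyme. The unfinished reaction is tips softening and separating, and here we can't come back later, because we've thrown them away with the patch.

Be prepared for less than 1 mg. No analogy gives you that number. It is a particular finding, on slim evidence, that such tips can need days in living minipig skin, although hours suffice in excised skin. Scarce water may be why.

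So find the wear time in live pigs. Try one, two and three days, inspect and assay the spent patches, and follow plasma afterward. Use the shortest tolerated wear at which the tips are gone, leftover drug has levelled off and exposure outlasts the patch.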